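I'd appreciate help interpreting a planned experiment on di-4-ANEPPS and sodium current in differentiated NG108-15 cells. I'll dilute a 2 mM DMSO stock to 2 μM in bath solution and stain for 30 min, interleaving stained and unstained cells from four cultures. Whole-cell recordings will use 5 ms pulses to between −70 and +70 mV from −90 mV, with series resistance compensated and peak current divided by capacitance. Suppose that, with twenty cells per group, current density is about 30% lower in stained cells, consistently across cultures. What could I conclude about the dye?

My first thought is the solvent, since the unstained cells apparently receive none. Diluting 2 mM to 2 μM leaves 0.1% DMSO, roughly 14 mM. That adds about 5% to the osmolarity, but DMSO crosses membranes quickly, so any shrinkage should be brief. Appreciable effects on sodium channels generally need concentrations around a percent or more, making a 30% loss here unlikely. The dye, by contrast, concentrates in the membrane, right beside the channels. I would add 0.1% DMSO to the control bath because it is easy, but I would expect the difference to remain.

Next I wonder about the denominator. For capacitance alone to lower density by 30%, it would have to rise by about 43%. Even if the dye reached a rough one molecule per hundred lipids, I would expect a change of a few percent at most. The raw currents and capacitances will show this directly.

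I also wonder whether the pulses capture the peak faithfully. Near the maximum of the current–voltage curve, sodium current peaks within about a millisecond, comfortably inside 5 ms. A plausible 2 nA through 2 MΩ of residual resistance gives only about 4 mV of error, and such errors tend to compress a difference between groups.

I would therefore conclude that staining with 2 μM di-4-ANEPPS for 30 minutes reduces peak sodium current density by about 30% in these cells under this protocol, most likely through the dye itself. It should not be treated as electrically inert at that exposure. The result would not distinguish channel block from fewer surface channels or reduced availability at −90 mV; a steady-state inactivation curve would be the useful next step for the mechanism.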